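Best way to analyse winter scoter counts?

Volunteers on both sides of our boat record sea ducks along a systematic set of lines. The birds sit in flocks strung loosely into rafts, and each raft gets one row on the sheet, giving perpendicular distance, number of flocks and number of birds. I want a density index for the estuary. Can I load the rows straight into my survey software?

The standard analysis fits detection against distance and raft size, but assumes that "raft" means the same thing everywhere. Volunteers may subdivide close rafts and combine remote ones, so the software compensates for ducks nobody missed.

Before fitting anything, chart total flocks and total birds (your equivalent of biomass) across equal distance bins. If neither declines, and birds aren't moving away before being recorded, use a strip transect: divide birds within that range by twice its width times the distance sailed. Otherwise, investigate movement, narrow the strip or model flock detection.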